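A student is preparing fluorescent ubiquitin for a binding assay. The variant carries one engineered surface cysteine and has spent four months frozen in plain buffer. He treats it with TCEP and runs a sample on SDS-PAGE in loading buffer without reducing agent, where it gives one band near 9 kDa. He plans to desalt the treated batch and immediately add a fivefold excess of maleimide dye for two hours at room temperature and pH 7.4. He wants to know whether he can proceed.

**Question 1. When does a preparation like this go wrong?**

It goes wrong when the engineered cysteines have paired into a disulfide dimer that TCEP fails to open. The dye then has little thiol to react with, and extending the reaction overnight can label lysines instead. Such a protein may need about 10 mM DTT, followed by thorough desalting.

**Question 2. Is that happening here?**

No, it is not. Ubiquitin has a mass of about 8.6 kDa, so a disulfide dimer would run near 17 kDa in loading buffer without reductant. The single band near 9 kDa shows that the treated protein is monomeric. Switching to DTT or screening other reductants would gain him nothing.

**Question 3. What should he do next?**

He should proceed as planned, labeling promptly so that the thiol has little time to reoxidize. Two hours with fivefold dye strongly favors cysteine over amines. He can then remove free dye and finish with the normal product checks, expecting about one dye per protein and a single labeled site in the peptide map.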